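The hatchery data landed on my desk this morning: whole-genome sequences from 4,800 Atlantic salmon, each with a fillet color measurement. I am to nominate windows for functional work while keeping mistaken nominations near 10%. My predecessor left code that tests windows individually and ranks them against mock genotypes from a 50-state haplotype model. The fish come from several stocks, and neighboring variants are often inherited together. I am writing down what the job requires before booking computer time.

The tempting shortcut is to run the code and call a tenth of the output false. But hidden Markov mock genotypes, or knockoffs, combined with marginal tests can overshoot the target, whether variants are rare or common. Presumably an irrelevant window tracks a causal neighbor better than its knockoff does and wins unfairly. I have no correction factor for that, so I will change generators and check the new pairing.

I start by clustering variants too tightly linked to tell apart, and I will report them together. Next I build knockoffs sequentially. Each dosage gets regressed on correlated variants nearby but outside its cluster, plus whichever of their knockoffs already exist. I shuffle the residuals and add them back to the predictions. Five jointly generated sets will make selection more stable and permit as few as two discoveries at my target.

Every version of every window gets the same test and the score −log10(p). With mixed stocks, I still need ancestry principal components. The highest score wins, by a margin measured from the median of the other five. Among margins of at least t, I count R wins for real windows and K for knockoffs. I nominate the real winners at the smallest t with (1 + K)/(5 × max(1, R)) ≤ 0.10.

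Most of the computer time belongs to calibration, since I cannot assume this carries over to salmon. I will confirm that between-cluster correlations persist when a knockoff replaces one partner. Then I will give these fish hundreds of simulated traits with realistic effects at known variants and run the full pipeline. I will average the share of nominations containing no causal variant, with empty runs as zero, at several distance tolerances. Scrambled color values would hide the problem, having no signal to spread.

Only if that check passes will I estimate mistakes as 0.10 times my list's length.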